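A biochemist who recovers peptide spiked into culture fluid naturally assumes that the assay will recover the culture's own peptide too. Yet with leaky E. coli in stirred reactors, acid extraction can miss almost all of it, probably because it lies within membrane vesicles. The spike was never enclosed.

A control added in free form tests the chemistry, but says nothing about getting into a container.

**Worked case**

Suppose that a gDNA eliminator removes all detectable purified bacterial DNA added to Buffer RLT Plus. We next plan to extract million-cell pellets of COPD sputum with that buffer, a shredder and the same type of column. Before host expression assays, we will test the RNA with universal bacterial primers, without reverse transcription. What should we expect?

Expect a band. The purified DNA resembles the spiked peptide, whereas the sputum's own bacterial DNA arrives inside walls. These probably withstand the buffer, and shredding is not meant to rupture them. Enclosure hides a product in the reactor, but here it preserves an impurity. Trusting the spike would mean counting that impurity as RNA and underloading every assay.

The bacteria have to be disrupted as well as the human cells, and ahead of the column. Vortex the pellet in RLT Plus with mixed 0.5 and 1.0 mm ceramic beads for 5 minutes, centrifuge for 1 minute at 12,000 × g, and transfer the supernatant to the eliminator. This can abolish the band without successive DNase treatments and the degradation that they bring. Confirm it on real sputum, split and processed with and without beads.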